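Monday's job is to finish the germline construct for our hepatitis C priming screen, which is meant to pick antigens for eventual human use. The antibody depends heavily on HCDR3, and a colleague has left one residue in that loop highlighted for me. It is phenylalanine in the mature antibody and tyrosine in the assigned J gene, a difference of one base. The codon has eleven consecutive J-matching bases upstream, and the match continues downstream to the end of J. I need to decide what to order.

The usual move is to revert by alignment, and its weakness is that at a junction it recovers only one donor's recombination. Where trimming and added bases make a position ambiguous, future vaccinees may mostly carry some other residue. For such a site, I would put a wildcard in the D-J pattern, search repertoires from unexposed people and use whichever amino acid came up most often.

Is this such a site? Eleven matching bases lie between this codon and the junction, and the J match carries on beyond it. Random addition is very unlikely to have produced that run. The codon is therefore inside the templated J segment, and the single difference reads as an ordinary somatic mutation. Precursors that retain this stretch of J get the residue from the gene, so there is no junctional choice to make.

I will check the J allele call, revert to tyrosine and place the order. Any antigens that pass should still be tried against diverse natural junctions later, because one construct cannot cover them all.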